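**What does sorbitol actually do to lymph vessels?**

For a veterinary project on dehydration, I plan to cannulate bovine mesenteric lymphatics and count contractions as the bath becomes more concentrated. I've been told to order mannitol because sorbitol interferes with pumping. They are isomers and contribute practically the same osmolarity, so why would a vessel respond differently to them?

**Best answer**

The mechanism is unsettled, but the effect is clear: in excised rat diaphragm, sorbitol slows lymphatic contractions dose-dependently even when osmolarity stays constant. One untested explanation is that it acts through the polyol pathway, where it is an intermediate. Mannitol is the better choice in that tissue whatever the reason.

Pressurized bovine vessels lie outside that evidence, so treat sorbitol as suspect and establish your own working conditions. Begin with glucose, which slows mouse popliteal vessels at 23 mM. Compare your buffer's level with about 5 mM and adopt one that doesn't suppress the rate.

Next, follow vessels with and without mannitol, matched for time and osmolarity. A suitable dose should give overlapping rates, and early separation means changing the dose or osmolyte. Rat diaphragm allows about 20 minutes, but your comparison sets the bovine limit.

For the dehydration series, keep glucose and salts fixed, give each vessel one mannitol step, and stop recording within the period where those rates overlapped.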